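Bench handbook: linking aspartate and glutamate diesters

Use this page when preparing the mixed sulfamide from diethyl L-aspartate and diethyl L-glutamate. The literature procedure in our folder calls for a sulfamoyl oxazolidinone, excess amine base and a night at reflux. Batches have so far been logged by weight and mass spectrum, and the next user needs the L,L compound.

1. Replace the overnight procedure, because hot base can produce diastereomers of identical mass.
2. Convert one ester hydrochloride to its sulfamoyl chloride with sulfuryl chloride in hot acetonitrile. Omitting base avoids the suspected α-deprotonation.
3. Chill the isolated chloride with the other salt, then introduce triethylamine. Stop after half an hour at room temperature to limit exposure.
4. Look for doubled carbon peaks and integrate resolved NH signals, since a second isomer could approach half the sample. Include new batches, as support for either route's stereochemical outcome is thin.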